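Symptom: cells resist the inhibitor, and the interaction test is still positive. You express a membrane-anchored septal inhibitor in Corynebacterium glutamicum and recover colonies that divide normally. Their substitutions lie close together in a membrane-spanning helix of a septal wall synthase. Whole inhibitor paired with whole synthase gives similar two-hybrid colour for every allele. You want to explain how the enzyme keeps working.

Likely cause: the inhibitor may no longer reach the septum. Full-length two-hybrid colour can survive a severe recruitment defect, so it does not show that the enzyme works with inhibitor attached.

First check: make each resistant allele the only copy, at its native locus. Image fluorescent inhibitor with a separate division marker, and divide the number of inhibitor-positive rings by the number of marked rings. Compare this fraction with the parent's. Diffuse inhibitor beside intact rings indicates failed recruitment, provided a blot shows intact fusion at similar levels. If the fusion is rapidly degraded, delete the responsible protease in every compared strain.

Second check: use truncations and domain swaps to find a stable piece that reaches the septum, whether or not it stops division. If you find one, test it by two-hybrid against each synthase, alongside the whole inhibitor. Confirm any reduction by co-immunoprecipitation from Corynebacterium.

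Interpretation: lost localization, weaker fragment binding and normal length without inhibitor support impaired recruitment. Investigate activation or tolerance if recruitment persists or cells are short.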